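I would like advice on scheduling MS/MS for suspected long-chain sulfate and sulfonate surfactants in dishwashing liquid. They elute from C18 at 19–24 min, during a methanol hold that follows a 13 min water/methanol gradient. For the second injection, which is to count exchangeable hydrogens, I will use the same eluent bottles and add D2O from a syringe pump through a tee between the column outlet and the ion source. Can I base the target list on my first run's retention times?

Yes, use your existing times. Late surfactants can move many minutes earlier when the separation itself runs in D2O/MeOD. Your D2O enters after the column, so the compounds are separated in the same ordinary solvents both times, and that shift does not apply.

1. Center each window on its normal retention time. About ±0.4 min is a reasonable start, enlarged where necessary to cover the full width of a broad late peak.
2. Inject a surfactant standard with the tee installed and the syringe pump running. The plumbing may add a small delay or some broadening, so correct the windows for what you observe.
3. Calculate the fully exchanged precursors. If the neutral molecule has n hydrogens on O, N or S, [M−D]⁻ lies (n−1) × 1.00628 above the normal negative ion, and [M+D]⁺ lies (n+1) × 1.00628 above the normal positive ion. A simple alkyl sulfate has n = 1 in its acid form, so its anion will not change mass.
4. Check the extent of exchange with a standard that has several known exchangeable hydrogens. Ordinary eluent is still reaching the source, so expect a mixture of partly exchanged ions. List the intermediate masses too, and do not assume that the tallest peak gives the full count.
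5. Use an inclusion list, since the added flow dilutes the sample, and isolate about 1 m/z. Take care with carbon-13 peaks, which fall just 0.0029 Da below a single deuterium shift.
6. Pair the peaks by retention time, accurate mass and corresponding fragments. Take the hydrogen count from the precursor, because fragments can pick up deuterium in the collision cell.

If a target is missing, inspect the full scan at its usual time for a weak signal or a different degree of exchange. There is no reason to extend its window back to the end of the gradient.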